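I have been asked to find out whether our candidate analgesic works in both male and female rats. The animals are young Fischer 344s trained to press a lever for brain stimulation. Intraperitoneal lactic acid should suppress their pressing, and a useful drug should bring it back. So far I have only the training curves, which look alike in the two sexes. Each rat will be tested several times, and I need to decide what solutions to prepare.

One bottle would be convenient, but training curves tell me nothing about acid sensitivity. Females of this strain need roughly a third of the male concentration for a similar fall in maximal rate (Rmax), about 1.8% against 5.4% at 1 ml/kg. The stronger solution could nearly stop my females responding and leave them below baseline two weeks later. The weaker one would barely challenge my males, making a feeble drug look male-specific.

Evidence for that lasting harm is thin, and laboratories disagree about the sex difference, so I need my own pilot. Once Rmax and the half-maximal frequency stay within 15% of their means for five sessions, I will try ascending concentrations in a few rats per sex, keeping 5.4% away from females. I will calculate Rmax before minus Rmax after and choose concentrations giving similar, partial losses.

Every rat must regain its original baseline before retesting, because that subtraction hides lingering depression. I will counterbalance treatments, include ketoprofen as a positive control, and report each sex separately with its concentration.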